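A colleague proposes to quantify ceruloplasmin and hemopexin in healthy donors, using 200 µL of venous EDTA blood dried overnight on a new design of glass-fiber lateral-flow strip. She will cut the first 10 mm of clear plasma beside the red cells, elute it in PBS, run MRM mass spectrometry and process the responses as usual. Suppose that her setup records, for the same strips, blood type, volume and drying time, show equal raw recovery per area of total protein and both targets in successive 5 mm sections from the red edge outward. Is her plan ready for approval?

The plan is sound, including the cut next to the red cells.

A reviewer might hesitate because, on one other glass-fiber design loaded with 250 µL of healthy venous blood, the 5 mm bordering the cells supplies close to double the protein per area of the 15 mm beyond it. Equal-sized pieces from different positions are then unequal samples, and the practice on that device is to start 5 mm out. That distance is not a rule for every strip.

Her records already answer the question for her own device. They were obtained under the conditions she will use, they cover both targets as well as total protein, and they are raw values, so normalization cannot have hidden a slope. With level recovery from the red edge outward, she has no high band to avoid. We need not explain why the two designs behave differently in order to rely on that.

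Moving her cut would discard good sample for no benefit, and repeating the sectioning would only duplicate what she has. Approve the plan as written, with the same 10 mm piece taken from every strip.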